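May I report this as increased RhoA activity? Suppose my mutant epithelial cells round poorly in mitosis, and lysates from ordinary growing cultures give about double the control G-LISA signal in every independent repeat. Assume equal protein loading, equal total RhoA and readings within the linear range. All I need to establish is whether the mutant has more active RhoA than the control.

Yes. Unsynchronized lysates cause trouble when a normal reading is used to dismiss RhoA. That happens with cultured Rac1-null mouse kidney collecting duct cells, whose RhoA activity looks ordinary until they are arrested in G2 with RO-3306.

Your increase would already be clear and reproducible without an arrest. Synchronizing could help show which phases contribute, but you aren't asking that, and the answer wouldn't erase the difference. Plot the blank-subtracted values for each independent repeat, give the fold change with its confidence interval, and report elevated RhoA activity in asynchronous cultures.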